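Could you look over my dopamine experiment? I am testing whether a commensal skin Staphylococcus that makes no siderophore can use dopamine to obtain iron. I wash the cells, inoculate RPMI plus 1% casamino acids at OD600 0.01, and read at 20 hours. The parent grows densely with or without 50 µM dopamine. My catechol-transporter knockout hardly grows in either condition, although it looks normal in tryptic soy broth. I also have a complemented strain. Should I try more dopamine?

The telling detail is that your parent needs no dopamine to outgrow the knockout in a medium containing casamino acids. That supplement can include catechol-like iron carriers, so the transporter may already be working in your negative control. More dopamine would add little to cells that have enough iron. How widely this occurs among suppliers is unknown, so test your stock.

Run both strains without dopamine in four media: RPMI alone, with casamino acids, with 20 µM FeCl₃, and with both. Suspect a carrier if the supplement favors the parent and iron lets the knockout catch up. Your complemented strain should behave like the parent. If iron fails, investigate another defect.

Next, switch to plain RPMI, with purified amino acids if needed. If the hydrolysate must stay, use one lot and titrate heat-inactivated horse serum across 0.05–0.2% until unaided growth stops but 50–200 µM norepinephrine rescues the parent.

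Either way, verify that both strains grow poorly unaided, excess iron rescues both, and norepinephrine rescues only the parent. Then measure the blank-corrected OD gain from dopamine. It should shrink in the knockout and return with complementation if the transporter is responsible.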